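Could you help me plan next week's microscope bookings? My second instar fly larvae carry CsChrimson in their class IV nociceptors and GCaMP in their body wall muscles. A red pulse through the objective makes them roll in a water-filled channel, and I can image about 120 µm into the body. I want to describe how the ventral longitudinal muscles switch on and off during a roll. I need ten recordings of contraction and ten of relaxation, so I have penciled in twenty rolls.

Plan on about sixty rolls, or change the trigger for the relaxation recordings. Twenty will probably give you only three or four relaxing views.

Your section covers about half the body, so it shows muscles either shortening into the C-bend or relaxing out of it. Larvae roll toward the side receiving nociceptive input. With the pulse coming through the objective, expect the facing muscles to be contracting in roughly four rolls out of five.

1. Keep your present trigger for recruitment timing. For relaxation, allow six rolls per usable recording, or express CsChrimson in the downstream Goro command neurons. Goro activation can give both views, but count them in a pilot before booking.
2. Acquire about 60 frames per second, because a rotation lasts roughly 1.6 seconds.
3. Give each roll one label for direction and another for visible phase, and report the counts before exclusions. Directions can be balanced while phases are badly skewed. Analyze the two views separately.
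4. Count a muscle as active only if it brightens and shortens. Track ΔF/F in a few identifiable muscles to confirm that it rises toward the bend.
5. Align rolls with phase = (t − t0)/T. Here t0 is when a middle segment's ventral midline is centered, and T is the time until it is centered again.
6. Take onsets only from contracting views. Muscles blur together in the bend, so do not score disappearance as switching off. List quiet muscles as undetected in that phase.
7. Check that homologous muscles activate nearly together across segments, progressing from ventral to dorsal on one side and dorsal to ventral on the other. Opposite directions should mirror each other.

The ratio rests on limited evidence, and stronger activation of the nearer nociceptors is only the likely explanation. Tally your first day's views and adjust the bookings accordingly.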